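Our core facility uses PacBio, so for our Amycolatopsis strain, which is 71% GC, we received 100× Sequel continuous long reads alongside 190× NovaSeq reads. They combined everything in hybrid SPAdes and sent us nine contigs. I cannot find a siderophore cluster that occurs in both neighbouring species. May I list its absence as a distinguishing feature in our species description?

Not yet. Whichever instrument supplies the long reads, SPAdes builds its graph from the short ones. At 71% GC, gaps in that graph can swallow entire clusters that your PacBio reads contain.

Assemble the PacBio data by themselves in Canu, subsampling to confirm that size and contiguity have stabilised. Polish with Pilon and the NovaSeq reads, treating frameshifts cautiously where those reads cannot map uniquely.

Align the result against the facility's contigs. Ignoring contaminants and duplicated ends, compute (long-read length − hybrid length) / hybrid length. Look for added regions with normal PacBio depth but few Illumina reads. Annotate both assemblies and match clusters by nucleotide sequence, watching for pieces at contig ends.

Then map raw PacBio reads to a neighbouring species. Coverage across its siderophore cluster indicates presence. Claim absence only if the new assembly lacks it and no reads specifically cover it, ideally with reads linking its flanks. If the tests conflict, say "not detected" and specify the assembly method.

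Reports from different labs are inconsistent, and the limited evidence is largely from nanopore data, so these checks must decide your case.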